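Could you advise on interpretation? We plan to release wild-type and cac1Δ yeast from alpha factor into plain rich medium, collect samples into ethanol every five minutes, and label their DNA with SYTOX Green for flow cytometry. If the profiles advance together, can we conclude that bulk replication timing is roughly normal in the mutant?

Labelling both strains alike doesn't always make a comparison fair, because a probe can combine with a defect to change the outcome. An antibody used to watch secretion, for instance, greatly increases fusion between granules when actin is also disrupted. In cac1Δ, EdU that wild type tolerates can activate the checkpoint and impede S phase, which is why maturation studies need isotopes and CsCl gradients instead.

Such interference requires living cells, though. Yours are fixed in ethanol before they meet the dye, so it cannot influence their replication. Run the experiment as planned, and read matching profiles as roughly normal bulk timing, within your five-minute resolution.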